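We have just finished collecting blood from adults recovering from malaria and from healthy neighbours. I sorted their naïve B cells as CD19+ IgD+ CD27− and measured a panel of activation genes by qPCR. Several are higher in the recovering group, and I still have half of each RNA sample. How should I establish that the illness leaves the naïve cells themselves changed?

Each measurement averages everything your gate admitted, including any CD27-negative memory cells, whose abundance may shift after infection. Repeating the stain cannot distinguish them.

Use the remaining RNA to sequence each donor's receptors. Count switched or heavily mutated sequences, including mutated IgM, and compare their share across groups. If it differs, adjust for it or confirm your genes in single cells.

Purity findings disagree between laboratories, so measure yours first. Reserve CD20, CD21 and CD24 refinement for confirmed contamination, because it discards cells, has only been simulated and can leave the confounding in place.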